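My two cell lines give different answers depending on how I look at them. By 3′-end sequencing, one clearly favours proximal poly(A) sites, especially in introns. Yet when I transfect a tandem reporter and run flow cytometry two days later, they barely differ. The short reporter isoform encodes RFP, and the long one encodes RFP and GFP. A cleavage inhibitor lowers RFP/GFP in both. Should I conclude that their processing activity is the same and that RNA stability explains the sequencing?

That conclusion would be premature, because transient delivery can itself make different lines look similar. The inhibitor response shows that your construct senses cleavage within a line, but it does not validate a comparison between lines.

The most useful change is to integrate the same reporter with piggyBac. Use a doxycycline-inducible version with rtTA and a selectable marker, alongside a control missing the proximal site. Generate three separate polyclonal pools for each construct in each line. Allow roughly two weeks of selection, and confirm plasmid loss by finding no inducible fluorescence in an unselected, no-transposase culture. Then induce everything together for about 48 hours. Among RFP-positive cells, calculate median log2(RFP/GFP) and subtract the same line's control, treating pools as replicates.

If delivery was hiding the difference, the line favouring proximal sites in your sequencing should now score higher. Cleavage is coupled to transcription, so chromatin, elongation rate or copy number could be responsible, although the cause is untested and few lines have been examined. If the pools still match, test RNA stability directly.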